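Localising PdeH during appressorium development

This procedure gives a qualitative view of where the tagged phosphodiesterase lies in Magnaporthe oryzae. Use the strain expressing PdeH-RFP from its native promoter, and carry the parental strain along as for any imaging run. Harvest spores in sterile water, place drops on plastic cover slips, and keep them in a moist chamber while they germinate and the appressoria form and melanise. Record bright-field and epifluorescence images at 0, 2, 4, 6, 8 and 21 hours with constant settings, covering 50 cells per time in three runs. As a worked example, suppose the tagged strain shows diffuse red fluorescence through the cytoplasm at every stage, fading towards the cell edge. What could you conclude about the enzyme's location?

If I imagine this giving a wrong answer despite a clean parental control, my first suspect is the appressorium wall. Melanisation could change its optical properties and produce a rim that resembles membrane labelling. But the parental strain melanises too, and the result contains no bright rim to explain. Melanin could instead absorb some light, yet the same pattern appears in spores and germ tubes before the appressorium darkens. I can set that aside.

What the parental strain cannot reveal is something that happens only to the fusion, such as cleavage releasing free RFP. That would also look diffuse. To reverse my reading, most of the fluorescence would have to come from free tag at every stage while the enzyme itself sat elsewhere. Nothing here points that way. Degradation of fusions in fungi commonly leaves red signal in vacuoles, and a cytoplasmic location is reasonable for an enzyme that hydrolyses soluble cAMP. An immunoblot would add assurance, but I consider this explanation unlikely.

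I also wonder whether epifluorescence could hide a membrane pool. A rounded cell filled with fluorophore looks brightest where it is thickest and fades towards its edge, just as described. A mainly membrane-bound protein would tend to outline the cell at mid-focus. Out-of-focus light could conceal a minor pool at the membrane or in small structures, but hardly a dominant one across all these stages.

With the signal above parental background, I would conclude that PdeH-RFP is predominantly cytoplasmic from the ungerminated spore through to the melanised appressorium at 21 hours, with no detectable enrichment at the plasma membrane. The fading edge is what cell geometry predicts, and small or transient local pools remain possible.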